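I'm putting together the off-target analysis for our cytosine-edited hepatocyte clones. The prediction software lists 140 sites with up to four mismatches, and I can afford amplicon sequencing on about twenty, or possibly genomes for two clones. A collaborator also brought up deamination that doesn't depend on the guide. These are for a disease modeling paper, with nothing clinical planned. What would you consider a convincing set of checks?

I'd spend the money on amplicons and let independent clones carry the argument, since what you need to show is that the intended edit causes the phenotype.

1. Rerank the 140 sites, favoring few mismatches, an intact seed and a C in the editing window (especially TC for APOBEC1). Then prioritize coding, splice and regulatory sites in liver-expressed genes.

2. Sequence the top twenty in your study clones and the parental line. Clonal edits appear near 50% or 100% in diploid cells, so 1,000 reads per site is plenty, and pooling each clone's amplicons under one barcode saves money.

3. Check the target for bystanders and indels, and exclude allele loss in apparent homozygotes using a nearby heterozygous SNP or copy number assay. Add a karyotype if they are iPSC-derived.

4. Show the phenotype in three independent clones against unedited clones from the same procedure. Your collaborator is right, but guide-independent changes are largely random, so clones are unlikely to share them. RNA editing fades once a transient editor is gone.

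5. Add a rescue, by reversion or wild-type cDNA for a loss of function, or reproduce the phenotype with a second guide. This covers shared off-targets you didn't sequence.

Genomes become the better buy if you have only one or two clones and no rescue. In that case, sequence at 30x and include the parent, or the variants will be largely uninterpretable.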